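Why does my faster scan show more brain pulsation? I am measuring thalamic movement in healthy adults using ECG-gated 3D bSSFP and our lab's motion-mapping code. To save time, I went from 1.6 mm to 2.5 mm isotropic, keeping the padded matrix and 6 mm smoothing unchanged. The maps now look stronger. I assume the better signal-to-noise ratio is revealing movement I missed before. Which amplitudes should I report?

Report the 1.6 mm values, and call them apparent displacement. If your code uses phase-based optical flow, stronger maps at 2.5 mm are a reason to suspect bias. Expect fairly stable estimates between 1.2 and 1.8 mm and possible inflation beyond that. Holding matrix and smoothing constant is good practice, but it does not remove this problem.

The algorithm works out movement from changing image intensities, roughly as u = Δφ/∇φ, where φ is the local phase of a spatial filter response. Nothing in that quotient forces a blurrier image to give a smaller answer. A large voxel straddling the thalamus and third ventricle can brighten and dim in ways that may be mistaken for a shift. Any fixed error in voxels also becomes about 1.6 times larger in millimetres.

These mechanisms are unconfirmed, and the evidence is too thin to supply a conversion. You can test your setup by running both protocols twice on one person and seeing whether their disagreement exceeds scan-rescan scatter. For an independent amplitude reference, use DENSE or integrate phase-contrast velocity over time.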